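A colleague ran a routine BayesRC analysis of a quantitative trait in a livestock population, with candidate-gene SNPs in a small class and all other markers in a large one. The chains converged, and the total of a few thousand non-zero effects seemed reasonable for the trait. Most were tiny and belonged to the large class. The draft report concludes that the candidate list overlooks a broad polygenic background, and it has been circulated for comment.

The conclusion may be true, but this analysis does not establish it. A weak causal effect is easily credited to a correlated marker, and most available markers belong to the large class. Even a flawless candidate list can lose more than half of the fitted effects this way, while in other datasets it loses few. Convergence and a believable total are compatible with either outcome.

The report needs a control in which the truth is known. Build artificial phenotypes from these animals' genotypes, keeping the heritability, sample size and class sizes. Draw the causal variants solely from the candidate class at first, then draw progressively more from elsewhere. Rerun the model on replicates, and state every setting that yields the observed counts by class and component.

If the candidates-only setting yields them, withdraw the claim of an overlooked background, but do not declare the list complete. If that setting sends few effects outside, the observed excess should not be discounted, and the other settings indicate how much the list may be missing.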